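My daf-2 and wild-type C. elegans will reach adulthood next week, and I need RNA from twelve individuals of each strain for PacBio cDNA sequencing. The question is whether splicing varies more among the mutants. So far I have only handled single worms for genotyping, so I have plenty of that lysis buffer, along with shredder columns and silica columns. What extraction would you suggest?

Leave the genotyping buffer in the freezer. Incubating worms with its detergent and proteinase K can badly degrade RNA despite a normal yield, and shredding afterward will not rescue it. Mechanical disruption alone preserves transcript length with comparable recovery.

Give each intact worm its own tube containing a steel bead and 350 µL of RLT with 1% beta-mercaptoethanol. Start the TissueLyser immediately, trying two rounds of 2 minutes at 20–30 Hz, then clear the lysate and follow the RNeasy procedure. Those settings are provisional, so verify integrity electrophoretically on 30-worm pools this week.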